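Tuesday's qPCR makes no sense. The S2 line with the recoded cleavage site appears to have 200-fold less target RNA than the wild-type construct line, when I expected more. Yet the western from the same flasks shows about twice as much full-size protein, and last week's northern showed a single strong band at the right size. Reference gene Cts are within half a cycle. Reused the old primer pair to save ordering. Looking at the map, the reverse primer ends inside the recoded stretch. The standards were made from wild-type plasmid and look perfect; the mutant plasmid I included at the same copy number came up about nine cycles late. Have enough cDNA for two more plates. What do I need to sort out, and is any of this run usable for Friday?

The drop is almost certainly a primer artifact, because the reverse primer's 3′ end mismatches the recoded sequence. Your mutant plasmid shows this: nine cycles is roughly 500-fold underdetection. Correcting for that would put the RNA about 2.5-fold above wild type, in line with the western, but that is too rough to report.

Order two primer pairs today in sequence identical in both constructs, with 80 to 150 bp products. Ideally, have one flank the cleavage site, with both primers outside the recoded stretch, so it counts only uncut RNA. If S2 cells express the endogenous gene, anchor a primer in the tag or vector UTR.

Use plate one to test dilution series of both plasmids, sparing your cDNA. You want 90 to 110% efficiency, single melt peaks, and Cts within about half a cycle at equal copy number. Use plate two for samples in triplicate with the reference gene and no-template and no-RT controls, since construct DNA will also amplify.

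For Friday, the reference Cts, wild-type measurements and plasmid comparison are usable, but the mutant RNA value isn't. Show the western and northern, and quantify the northern if it includes both lines, a loading control and a probe outside the recoding. If primers won't arrive in time, say the qPCR is being repeated.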